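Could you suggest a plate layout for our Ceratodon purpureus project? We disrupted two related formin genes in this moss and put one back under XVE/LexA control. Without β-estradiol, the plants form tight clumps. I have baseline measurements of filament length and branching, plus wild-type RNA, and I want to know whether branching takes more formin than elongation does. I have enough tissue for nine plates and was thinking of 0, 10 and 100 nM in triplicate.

Use the first round for 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Moss rescue can finish below 1 nM, with a doubling changing development, so both your proposed treatments might look normal. This range is borrowed from one Physcomitrium construct, so recentre in twofold steps as needed. Don't call a plateau or failure until you have seen 1 µM. If that improves expression or rescue, titrate from 1 nM to 1 µM. Let branching and elongation define the thresholds, as RT-qPCR may blur low doses and transcripts may never reach the family total.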